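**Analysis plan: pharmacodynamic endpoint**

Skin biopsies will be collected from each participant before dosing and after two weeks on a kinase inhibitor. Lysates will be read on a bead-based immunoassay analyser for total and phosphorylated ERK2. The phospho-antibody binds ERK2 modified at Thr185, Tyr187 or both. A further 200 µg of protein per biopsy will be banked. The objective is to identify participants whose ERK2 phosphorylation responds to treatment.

An unchanged immunoassay signal will not define non-response, because rising singly phosphorylated ERK2 could conceal loss of the double form. Banked lysates will be digested, keeping the epitope and both sites together, and spiked equally with heavy standards for each form. Peptides will be captured with the assay's phospho-antibody and measured by mass spectrometry. For each form, the post-dose endogenous/standard ratio will be divided by the pre-dose ratio, then by the fold change of a separately captured unmodified ERK2 peptide. Both forms will be reported, with response judged on the double form.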